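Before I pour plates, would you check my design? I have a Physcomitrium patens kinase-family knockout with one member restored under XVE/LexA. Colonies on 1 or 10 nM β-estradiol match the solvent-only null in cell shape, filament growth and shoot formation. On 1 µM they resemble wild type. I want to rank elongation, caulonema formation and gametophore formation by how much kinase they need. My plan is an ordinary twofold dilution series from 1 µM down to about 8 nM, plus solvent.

Your series suits this line. Diluting down from a high dose causes trouble when a line completes its rescue below 1 nM, leaving every treated plate above the transitions. Such lines need close spacing from 0.02 to 1 nM. Yours is still null at 10 nM and is rescued at 1 µM, so you have already bracketed the useful interval. Go ahead as planned.

1. Prepare serial stocks to give 1,000, 500, 250, 125, 62.5, 31.3, 15.6 and 7.8 nM. Add the same volume of solvent to every plate, including the zero control.

2. Start with uniform material. If you need inducer to obtain protoplasts, preculture at a dose that supports filament growth. Allow two days of regeneration, then transfer to the series.

3. Confirm that colonies on solvent return to the null phenotype, so that residual induction is not mistaken for rescue. Grow wild type on the same doses to check for effects of the treatment itself.

4. Record cell shape, subapical cell length and caulonema frequency after five days, with the plate labels concealed. Transfer colonies to ammonium-free medium at their existing doses and assess gametophores at four weeks.

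5. Define what counts as recovery for each trait before scoring, and record the lowest dose that meets that definition. Repeat with independently prepared cultures. Traits that return on the same plate should be reported as unresolved at this spacing.

6. Measure transgene transcripts and divide their abundance by the summed abundance of all family members in wild type. Normal appearance does not by itself mean that the full family total has been restored.

7. Compare intermediate colonies with any partial knockouts you have, and report the processes in order of the dose required.

Those concentrations will apply to this construct and insertion site, so establish the range afresh if you change lines.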